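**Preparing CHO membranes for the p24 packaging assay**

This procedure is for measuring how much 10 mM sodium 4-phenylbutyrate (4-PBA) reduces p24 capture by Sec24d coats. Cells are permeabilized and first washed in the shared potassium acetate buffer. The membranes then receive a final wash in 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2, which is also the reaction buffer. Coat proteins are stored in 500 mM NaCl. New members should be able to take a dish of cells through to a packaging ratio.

Follow the procedure as written, including the shared buffer. Acetate is a concern when it is present while cargo or drug is binding to the Sec24 B site. It occupies that site in human Sec24a crystals grown in 500 mM acetate, and so might compete in a reaction. Here the final wash removes it before any coat is added, and the protein stocks do not bring it back.

1. Permeabilize the cells in the cold acetate buffer. This opens the plasma membrane while leaving the ER able to bud, and no B-site measurement is taking place yet.
2. Pellet the cells and give them their first wash in the same buffer. This clears away cytosol, including the cells' own soluble coat proteins.
3. Remove the supernatant thoroughly, give the final wash in the KCl buffer, and resuspend in it. This leaves the membranes in the medium in which they will bud.
4. Divide one suspension among all the tubes, so that treated and control reactions start with the same material.
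5. Add 10 mM sodium 4-PBA to treated tubes and 10 mM NaCl to controls. This matches the added sodium.
6. Add nucleotides and the coat proteins from their NaCl stocks, then incubate. Include tubes with storage buffer in place of coat, which reveal material released without coat-driven budding.
7. Spin out the donor membranes, then collect the vesicles from the supernatant at high speed. This separates packaged cargo from cargo left in the ER.
8. Blot for p24 and syntaxin 5, and divide the first signal by the second. Sec24d packages syntaxin 5 independently of the B site, so the ratio corrects for vesicle yield.
9. Express the treated ratio as a fraction of the control ratio. Expect about one half.

The early steps need no replacement buffer or extra controls. Keep using the shared acetate stock for them.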